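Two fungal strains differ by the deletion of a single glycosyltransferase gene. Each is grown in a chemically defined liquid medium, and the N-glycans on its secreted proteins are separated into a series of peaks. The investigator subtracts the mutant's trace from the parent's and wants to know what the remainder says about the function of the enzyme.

Each trace combines medium background, enzyme-independent glycans and any enzyme products. Subtraction cancels what is shared, leaving changes that require both activity and expression. A zero remainder therefore cannot distinguish inactivity from silence. Expression can depend on medium, which probably explains why *Aspergillus fumigatus* shows Och1 products in Sabouraud broth but not minimal medium.

It follows that you should compare strains in both media, piloting others as needed, with shared batches and uninoculated blanks accounting for background. Also complement the mutant constitutively. Products appearing only then indicate an active enzyme that probably lacked induction.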